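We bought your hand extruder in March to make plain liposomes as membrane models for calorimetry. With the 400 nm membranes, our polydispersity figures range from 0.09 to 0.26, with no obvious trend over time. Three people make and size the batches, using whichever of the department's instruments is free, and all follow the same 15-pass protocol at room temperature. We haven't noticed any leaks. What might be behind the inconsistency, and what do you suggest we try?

The likeliest cause is switching between sizing instruments. Vesicles this large scatter very differently at different angles, so backscatter and 90° instruments can give different polydispersities. Measure one batch in triplicate on each, on the same day at about 0.1 mg/mL. If they disagree, standardise on one instrument and analysis method.

Check your lipid's transition temperature too. Room temperature is marginal for DMPC (24 °C) and too cold for DPPC (41 °C), so hydrate and extrude at least 10 °C above it.

If neither explains it, have all three people extrude portions of one suspension. Differences point to pushing speed or assembly, while agreement points to hydration, which five freeze-thaw cycles should even out.

If size is flexible, 100 nm membranes give more uniform, mostly unilamellar vesicles.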